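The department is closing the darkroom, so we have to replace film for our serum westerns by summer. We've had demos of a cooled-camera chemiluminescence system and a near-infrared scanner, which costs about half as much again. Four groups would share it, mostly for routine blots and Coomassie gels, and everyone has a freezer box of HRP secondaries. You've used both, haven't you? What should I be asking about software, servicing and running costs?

I haven't used either myself, but I'd buy the cooled camera. It takes your HRP secondaries, matches film for most work and photographs Coomassie gels in seconds. Near-infrared earns its price if you regularly need two-colour detection or careful quantification, but means new secondaries for four groups.

Get written answers to these questions:

1. Is the analysis software free for unlimited users, on Mac and Windows, including updates?
2. Does it flag saturation, overlay the ladder and export raw 16-bit TIFFs to your network? Journals increasingly want the originals.
3. Who pays when the computer's operating system becomes unsupported?
4. What does servicing cost after the warranty, and does it cover the camera, cooler, labour and travel? Extra warranty years are often easier to negotiate than a discount.
5. How quickly will an engineer come, is there a loan unit, and how long will parts be available? You won't have film to fall back on.
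6. Does the quote include the white-light tray for Coomassie and everything else in the demo?
7. Can near-infrared channels be added later, and for how much? That may satisfy any group that prefers the scanner.
8. What is the five-year cost at your workload? The camera mainly needs ECL substrate, at about 0.1 ml per square centimetre. The scanner saves that expense, but needs fluorescent secondaries and nitrocellulose or low-fluorescence PVDF.

Before signing, borrow the camera for a week and run a twofold dilution series of serum, probing for your faintest target. Compare duplicate blots on camera and film, checking that strong IgG bands don't swamp yours. If the camera struggles, try more binning and a longer-lasting, more sensitive substrate, and retitrate the secondary.

Aim for delivery a month before the darkroom closes, so everyone can transfer their protocols while film is still available for comparison.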